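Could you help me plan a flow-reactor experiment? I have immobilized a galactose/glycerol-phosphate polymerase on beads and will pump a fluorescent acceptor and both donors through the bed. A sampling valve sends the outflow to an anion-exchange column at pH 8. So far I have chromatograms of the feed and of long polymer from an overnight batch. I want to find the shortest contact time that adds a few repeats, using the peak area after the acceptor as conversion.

Collect the outflow and choose your contact time from a gel. On short chains, galactose reduces anion-exchange retention while glycerol-phosphate increases it. Products with five or more repeats can therefore be counted as feed, and your monitor would steer you toward overly long contact times.

1. Prepare short standards by alternating single transfers, using mutants with only one working transferase domain. Filter out the enzyme between additions. Confirm that these separate from the acceptor on 25% polyacrylamide, since single-repeat resolution is not assured.
2. Run a soluble wild-type time course as a reference, starting with 25–50 nM enzyme, 50–250 µM acceptor and 5 mM of each donor. Keep bead loading low too, because these enzymes can start chains without acceptor.
3. Collect and quench fractions at each flow rate. Include enzyme-free beads, acceptor-free feed and feeds containing each donor alone.
4. Add an equal volume of 2 M sucrose and load the 25% gel, always with untreated acceptor alongside.
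5. Scan for fluorescence, then stain with Alcian blue and silver. Staining is the established readout but may miss the shortest chains. The scan should help reveal them and distinguish untagged polymer.
6. Choose the shortest contact time giving an acceptor-dependent ladder or smear distinct from both acceptor and single-transfer product. Locate bands using your controls, as tag and charge both affect migration.
7. Recheck doubtful conditions by HPLC with only the donor that the acceptor's end needs. An earlier peak for galactose, or a later one for glycerol-phosphate, establishes one transfer only. Alternatively, incubate the beads overnight with a hundredfold donor excess and look for late polymer.

The cancellation is known from one enzyme family on one column type, so inject your standards to map your own blind range. The online monitor remains useful for longer chains, and for glycerol-phosphate homopolymers, where every addition is charged.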